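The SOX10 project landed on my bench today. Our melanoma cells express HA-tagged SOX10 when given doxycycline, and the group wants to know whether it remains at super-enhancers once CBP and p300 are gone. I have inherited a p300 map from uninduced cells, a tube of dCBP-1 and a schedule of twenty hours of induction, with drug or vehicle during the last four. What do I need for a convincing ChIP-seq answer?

Above all, I need the same amount of nuclear HA-SOX10 in both arms, and equal doxycycline does not guarantee it. A few hours without CBP/p300 can push an inducible transgene up. Since unsaturated ChIP signal scales roughly as abundance × binding per molecule, 1.5 times the protein would cancel a one-third drop in binding. Spike-ins, agreeing replicates and a clean depletion blot would all miss this. Nor can I divide by band intensity afterwards, because binding may be saturable or cooperative.

The rise is documented in only one cell line, and the masking is an inference, so I will start by measuring.

1. I will run the full twenty-hour schedule and quantify nuclear HA-SOX10 in both arms by immunoblot, within the linear range.
2. If the levels differ, I will test a doxycycline series in the degrader arm and pick the dose that reproduces the vehicle level, ideally near that of native SOX10. If they already agree, the doses stay as they are.
3. I will do ChIP at the chosen doses, saving cells from that harvest to confirm the match and the loss of CBP/p300.
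4. Using the uninduced map, I will compare signal at p300-rich sites and, separately, at p300-poor sites. I will not rely on peak counts, since a protein that loses its preferred sites can scatter into more peaks.
5. I will corroborate with a catalytic inhibitor such as A-485, checking abundance again. An interaction-deficient mutant would also serve, but its line would need its own titration.

If occupancy holds with matched protein and verified depletion, I can call CBP/p300 largely dispensable for keeping SOX10 bound over those four hours. Without the abundance measurement, I could report only unchanged signal at equal doxycycline. Flat signal alongside increased protein would mean repeating the ChIP at matched levels.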